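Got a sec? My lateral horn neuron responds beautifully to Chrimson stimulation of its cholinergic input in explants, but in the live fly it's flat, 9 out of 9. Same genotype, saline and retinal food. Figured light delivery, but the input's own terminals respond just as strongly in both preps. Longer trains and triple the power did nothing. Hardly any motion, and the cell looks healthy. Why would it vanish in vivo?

Most likely the cell is inhibited in the live fly. An explant loses the sensory and state-dependent activity that drives inhibitory neurons, and your terminal responses argue against a stimulation problem. I'd consider three possibilities, in this order.

- Ongoing inhibition may mask the whole response. Image the dendrites at the contact site before and 15 minutes after adding 150 µM picrotoxin, for GABA-A and GluCl, plus 50 µM CGP54626, for GABA-B. These doses are a starting point, so if the response is weak or absent, try 300 µM picrotoxin in the same mix.

- Spontaneous firing may keep the synapse depressed, so normal terminal calcium releases little transmitter. Removing the antennae and palps cuts the olfactory drive. Also minimize imaging light, which can activate Chrimson.

- The cell may already be so active that there is little room for an increase. Compare raw baseline fluorescence between preps at matched settings.

I'd try the blockers first, then antennal removal in separate flies. Rescue by both suggests sensory-driven inhibition, while rescue by removal alone favors depression or a high baseline. Make sure the sheath is open so that drugs get in. Because they can cause spontaneous bursts, include no-light trials, run flies lacking retinal or the Chrimson driver under the same drugs, and accept only stimulus-locked responses. Report the drug-free result alongside any rescue.

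If neither works, try 1 µM TTX in the explant, where you have a response to challenge. If that response disappears, the pathway may be indirect, or release may need spikes. Patching would then be my next step.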